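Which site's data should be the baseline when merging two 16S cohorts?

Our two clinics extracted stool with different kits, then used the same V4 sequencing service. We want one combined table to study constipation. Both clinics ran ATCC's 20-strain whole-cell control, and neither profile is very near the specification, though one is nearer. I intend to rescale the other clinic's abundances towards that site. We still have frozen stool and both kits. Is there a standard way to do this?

You don't yet know that the nearer site is more accurate. Look at Bacillus first. That control can give 30% or more where about 6% is expected, even with good kits. Being nearer might just mean recovering Bacillus poorly, and rescaling would spread that bias across both cohorts.

I would run a bridging experiment.

1. Have both clinics extract the ATCC cells and a different manufacturer's whole-cell mock, preferably gut-like, at least in duplicate. Add blanks and the same split stools from three or more people, without pooling.

2. Include matching mock DNA in the sequencing. It tests everything after extraction, though it can't separate a bad kit from odd cells.

3. Set each target to (cell fraction × 16S copies) / Σ(cell fraction × 16S copies). At genus level, compute observed/target and Bray-Curtis.

4. Check apparent dropouts. Cutibacterium is often a V4 primer problem, and Salmonella may be sitting in a family-level bin.

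5. Compare both mocks across both kits, expecting about threefold accuracy for cells and 1.5-fold for DNA. This is the deciding step. If both kits badly skew ATCC's alike and recover the other, report the skew, but give it no say in choosing a baseline or a lysis time. If only one kit fails both mocks, suspect it. If everything fails, investigate what the sites share.

6. Judge the kits on the usable mock, blanks and workload. Check that each person's two profiles are much closer than profiles from different people.

If both kits pass, merge without rescaling and keep clinic in your model. If one fails, re-extract that clinic's stool with the other kit. Agreement won't rule out a bias common to both.

The Bacillus effect isn't widely documented and may vary by lot, so try a new lot and qPCR if you can.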